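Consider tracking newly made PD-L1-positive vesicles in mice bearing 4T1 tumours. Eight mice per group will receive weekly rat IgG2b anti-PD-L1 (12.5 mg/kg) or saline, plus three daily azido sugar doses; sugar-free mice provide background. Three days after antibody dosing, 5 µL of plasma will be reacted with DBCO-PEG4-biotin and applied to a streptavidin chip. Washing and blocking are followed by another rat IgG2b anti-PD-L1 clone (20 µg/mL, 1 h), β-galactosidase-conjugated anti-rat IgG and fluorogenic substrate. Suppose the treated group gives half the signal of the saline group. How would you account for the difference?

Let's draw what produces the signal. Azido sugar marks newly made glycans, biotin attaches the labelled material to the chip, and the enzyme reports rat IgG bound to that material.

Our first worry is that therapeutic antibody already occupies PD-L1 and blocks the detection clone. At 12.5 mg/kg, occupancy three days later could be high, and the epitopes might overlap. But we need to follow the assay one step further. The therapeutic is also rat IgG2b, so the anti-rat conjugate recognises it too. A blocked site still carries an antibody that gives signal, and a site vacated during washing can be filled during the hour with detection antibody. To halve the reading, roughly half the sites would have to be both blocked and invisible to the secondary, which is unlikely with the same species and isotype. If the clones bind separate epitopes, we could get extra signal in treated mice, which would understate the fall.

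Could free drug interfere? It was made outside the mouse and has no azide, so it should wash away. Any that stuck nonspecifically would raise the treated signal, again the wrong direction.

We should also separate release from abundance. Plasma levels reflect both production and removal, and antibody-coated vesicles may be cleared faster. That could plausibly contribute to a twofold difference, and one plasma measurement cannot tell us how much.

We would therefore read the result as a real reduction in newly labelled, circulating vesicle PD-L1, with epitope masking an unlikely explanation. Fewer or smaller tumour sources, less PD-L1 released per cell and faster clearance could each contribute. We would compare the background-subtracted signal with tumour volume first. If it halves alongside tumour burden, that is the simplest account, and we need not invoke reduced secretion per cell.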